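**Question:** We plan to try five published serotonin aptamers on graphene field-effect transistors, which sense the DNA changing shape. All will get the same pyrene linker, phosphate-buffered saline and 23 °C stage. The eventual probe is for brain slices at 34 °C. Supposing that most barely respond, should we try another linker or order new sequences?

**Best answer:** Before either, notice that five independently developed molecules are being judged at one value of an adjustable condition. Each has its own working range, so such a contest partly measures who happens to suit that value.

Artificial membranes offer a reminder. An oil pretreatment that seals pure lipid can leave a lipid-polymer blend leaking, and the polymer gets the blame, although a different oil suits both.

Your counterpart of the oil is the stage temperature, and you might discard the very sequence that works on warm tissue. On gel-based electrochemical transistors, a cortisol aptamer's signal can disappear and then invert with warming while it still binds, probably because temperature alters how it refolds. For serotonin on graphene, that is only a suspicion.

To settle it, run at least three devices per aptamer, plus nonspecific DNA, at controlled temperatures of 21, 25 and 34 °C. Take a stable blank at each and keep the sign of every response. Check persistent nonresponders for binding by calorimetry. Then choose an aptamer that responds strongly, in one direction, around 34 °C, and calibrate it there.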